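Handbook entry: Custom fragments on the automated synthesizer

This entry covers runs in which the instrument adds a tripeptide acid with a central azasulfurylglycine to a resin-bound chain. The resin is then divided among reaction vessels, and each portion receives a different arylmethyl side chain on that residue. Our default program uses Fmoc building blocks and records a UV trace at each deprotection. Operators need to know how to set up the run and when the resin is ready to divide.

The UV trace arises from released Fmoc, whichever residue carried it. Activating this fragment with its sulfonyl-bound hydrazide NH free can transfer mainly the N-terminal residue, so a chain missing two residues may give a normal trace.

1. Prepare the tert-butyl ester with N-terminal Alloc, which survives piperidine and alkylation.
2. Block that NH, because this permits intact coupling. Use Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. Purify by chromatography.
3. Free the acid with 1:1 TFA/dichloromethane for 1.5 hours.
4. Program an 18-hour coupling in DMF with acid, DIC and HOBt (1.25 equivalents each). Cap with acetic anhydride while Fmoc still shields the nitrogen.
5. Expose the alkylation site with 20% piperidine in DMF, twice for 30 minutes.
6. Check a cleaved sample by LC-MS before dividing the resin, since the evidence covers only one peptide family. The deletion product is lighter than the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass.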